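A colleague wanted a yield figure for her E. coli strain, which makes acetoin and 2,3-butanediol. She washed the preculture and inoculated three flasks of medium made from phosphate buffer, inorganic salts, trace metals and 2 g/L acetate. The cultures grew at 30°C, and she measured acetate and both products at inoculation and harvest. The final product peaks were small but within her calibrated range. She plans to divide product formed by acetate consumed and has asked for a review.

Go ahead with the calculation as planned, and keep the present medium.

This ratio becomes misleading when cells have another substantial source of carbon. With 5–10 g/L yeast extract, for example, a culture can grow well and make nearly as much product without acetate as with it. Such a culture needs an acetate-free control to reveal the background, and a move to defined medium with a starting dose of aspartate plus vitamins to obtain real conversion. Her recipe, however, contains no organic ingredient except acetate, and washing removed the spent preculture medium. Her cells also grow, so she has no stalled culture to rescue with supplements.

She can finish in the usual way.

1. Express all concentrations in g/L, making sure that the substrate figures refer to acetate itself and exclude the mass of any sodium or water of crystallization.
2. Add acetoin and 2,3-butanediol together in each sample. Cells interconvert them, so either one alone gives an incomplete picture.
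3. Subtract the sum at inoculation from the sum at harvest to obtain product formed.
4. Subtract the final acetate concentration from the measured starting concentration to obtain acetate consumed.
5. Divide product formed by acetate consumed for each flask, then report the mean and standard deviation of the three yields.
6. Compare the answer with the theoretical maximum of about 0.37 g/g. It should fall well below that value, and anything higher calls for a check of units and calibration.

Low titers can be difficult to measure at this acetate concentration, but her standards cover the peaks she obtained. She can report the result as the combined yield on acetate, stating the strain, medium, temperature and harvest time alongside it.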